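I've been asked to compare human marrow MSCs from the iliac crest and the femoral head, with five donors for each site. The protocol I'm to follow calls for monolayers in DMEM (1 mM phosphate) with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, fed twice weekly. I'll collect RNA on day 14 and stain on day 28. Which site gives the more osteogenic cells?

First I need to swap the β-glycerophosphate for 3 mM sodium phosphate. I'll combine dibasic and monobasic stocks to pH 7.4, and the medium will total 4 mM. Otherwise every feed knocks free phosphate down, and each donor's cells restore it at their own speed, faster as they differentiate. Markers change with dose, so I'd be comparing sites at unequal exposures. My RNA set also needs induced wells with no phosphate added.

I can't rely on the stain alone. The 10 mM recipe gives extra mineral with a lower calcium-to-phosphate ratio than bone, and it stains anyway. I'll fix spare layers in 4% paraformaldehyde in Tris-buffered saline for 30 minutes, wash twice in the saline, and leave them in 1 M HCl at 37 °C for 48 hours. Colorimetric assays will give me a molar ratio to hold against 1.63.

Other groups don't all get the same results, so two donors and cell-free wells will also get no supplement and 3 and 10 mM β-glycerophosphate, with medium phosphate sampled around feeds throughout. I'll retune the sodium phosphate if I get no mineral, low ratios or deposits without cells. Failing any of those, I'll compare the sites at 3 mM.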